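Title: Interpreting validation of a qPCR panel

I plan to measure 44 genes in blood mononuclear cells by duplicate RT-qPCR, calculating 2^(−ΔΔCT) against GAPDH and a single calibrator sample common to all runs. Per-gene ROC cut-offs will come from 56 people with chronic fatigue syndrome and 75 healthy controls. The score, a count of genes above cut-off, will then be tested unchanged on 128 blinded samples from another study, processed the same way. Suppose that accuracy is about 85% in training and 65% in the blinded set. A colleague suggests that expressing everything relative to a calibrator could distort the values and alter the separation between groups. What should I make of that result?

The readout reflects each transcript's abundance relative to GAPDH, divided by the same quantity in the calibrator. With one common calibrator, that division rescales every sample by the same factor for a given gene. Ranks and ROC curves are unchanged, and the cut-off rescales with the data, so the same people exceed it. Noise in the calibrator's measurement could shift individual runs, but it would need to rival the between-person spread to matter much.

A larger concern is what training would show if no disease signal existed. Each of 44 cut-offs is chosen to exploit differences among the same 131 people, and counting genes accumulates those chance advantages. As a rough estimate, independent uninformative genes could yield 75–85% training accuracy, although correlation among genes would reduce this. That optimism is large enough to explain the whole drop.

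The remaining signal could also reflect cell proportions or GAPDH differences, since either can move many genes together. Identical processing limits technical explanations, but this result cannot establish that any difference is specific to chronic fatigue syndrome.

The calibrator is therefore not a credible explanation, and overfitting is the likeliest one. The blinded 65%, with a rough 95% interval of 57–73%, is the performance to report, alongside sensitivity and specificity. It suggests weak discrimination if the groups are reasonably balanced, and possibly none if about 65% belong to one group. The panel is not diagnostically useful as it stands, and removing the calibrator would not rescue it.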